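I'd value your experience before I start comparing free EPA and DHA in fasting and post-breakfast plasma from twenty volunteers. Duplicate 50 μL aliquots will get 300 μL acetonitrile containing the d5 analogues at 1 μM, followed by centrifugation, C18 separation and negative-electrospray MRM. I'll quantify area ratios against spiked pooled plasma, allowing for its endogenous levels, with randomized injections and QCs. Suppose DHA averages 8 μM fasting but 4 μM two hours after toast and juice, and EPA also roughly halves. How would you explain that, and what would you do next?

Acetonitrile releases fatty acids from albumin without hydrolysing lipid esters, so you're measuring the non-esterified pool. That comes largely from adipose tissue and turns over within minutes. Toast and juice raise insulin, which suppresses lipolysis while the meal supplies almost no EPA or DHA.

Could something coeluting in the d5 channels be lowering the ratios instead? Your 300 μL of 1 μM standard is equivalent to 6 μM in the plasma, which is a substantial signal. To halve the result, an interferent would have to add about that much again, appear mainly after breakfast, and do so for both standards at their own retention times and transitions. That is implausible, and a constant background wouldn't create a paired difference.

So I'd read this as ordinary insulin suppression of fatty acid release, and a halving at two hours is quite reasonable. Next I'd calculate each volunteer's fed-to-fasting ratio with a confidence interval for the group, then measure insulin and total non-esterified fatty acids. I'd expect the total to fall at least comparably, which would place EPA and DHA within the general meal response.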